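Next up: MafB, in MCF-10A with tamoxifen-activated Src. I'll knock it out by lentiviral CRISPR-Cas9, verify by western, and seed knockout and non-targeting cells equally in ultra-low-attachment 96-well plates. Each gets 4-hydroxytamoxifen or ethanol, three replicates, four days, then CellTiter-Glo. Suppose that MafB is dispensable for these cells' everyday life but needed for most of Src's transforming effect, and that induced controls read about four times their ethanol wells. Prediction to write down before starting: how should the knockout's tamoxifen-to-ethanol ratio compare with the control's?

CellTiter-Glo reports ATP, so a knockout that merely grows badly could look poorly transformed. Your ratio largely handles that, since any handicap shared by the tamoxifen and ethanol wells divides out, as does a seeding difference between lines. To mimic your effect, the handicap would have to be large and fall mainly on the induced wells. You are supposing that MafB is dispensable for ordinary growth, and the non-targeting cells share the virus, Cas9 and selection, so I wouldn't expect that here.

The selection drug deserves a thought, because the Src construct may already have made these cells resistant to it. Reusing that marker would leave unedited cells, which would transform normally and pull the ratio up. Hiding most of the effect would take a large unedited fraction, though, and your western would show that clearly. A residual 10% would add only about 0.2 to 0.3 to the ratio.

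The treatments and plate also do more than their nominal jobs. Hydroxytamoxifen acts on oestrogen receptors, ethanol can stress cells, and the nonadherent surface encourages clumps that may lyse slowly. But MCF-10A cells are essentially ERα-negative, the vehicle is matched and normally dilute, and four-day aggregates should lyse adequately with thorough shaking. None of these is likely to produce a twofold difference between the lines.

I would write down that the knockout's tamoxifen-to-ethanol ratio will be clearly lower than the control's, roughly 1.5 to 2 against 4, with similar ethanol readings in both lines. The control gains three units over its baseline, so losing more than half of that gain puts the ratio below 2.5, and losing 80% puts it at 1.6. It should stay somewhat above 1, because part of Src's effect does not need MafB.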